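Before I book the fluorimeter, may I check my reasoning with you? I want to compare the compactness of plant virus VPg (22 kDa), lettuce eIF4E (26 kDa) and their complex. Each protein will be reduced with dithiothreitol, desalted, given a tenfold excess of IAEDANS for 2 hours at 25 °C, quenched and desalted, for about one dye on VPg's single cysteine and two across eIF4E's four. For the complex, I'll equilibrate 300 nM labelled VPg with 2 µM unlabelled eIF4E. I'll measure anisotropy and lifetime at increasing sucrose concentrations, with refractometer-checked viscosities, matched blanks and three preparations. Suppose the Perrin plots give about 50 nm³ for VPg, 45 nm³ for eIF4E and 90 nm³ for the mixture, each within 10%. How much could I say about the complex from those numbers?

Allowing for hydration, compact spheres of these masses would occupy roughly 38, 44 and 82 nm³. So eIF4E looks globular, VPg somewhat larger than a compact protein, and the mixture about right for one of each.

Could free VPg be pulling the mixture's value down? With a dissociation constant of 0.3 µM or tighter, at least 85% would be bound, so the bias would be modest. The excess eIF4E carries no dye, and a value near 90 itself suggests that most VPg is bound.

The sum of the separate volumes is about 95 ± 7 nm³, against 90 ± 9 for the mixture, so that difference is well within error. These are also apparent volumes, reflecting shape and local motion around the dye, which matters for a flexible protein like VPg.

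You could say that VPg binds eIF4E and tumbles with an apparent volume of about 90 nm³, consistent with a fairly compact 1:1 complex. The volumes are additive within error, so they don't establish any compaction on binding.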